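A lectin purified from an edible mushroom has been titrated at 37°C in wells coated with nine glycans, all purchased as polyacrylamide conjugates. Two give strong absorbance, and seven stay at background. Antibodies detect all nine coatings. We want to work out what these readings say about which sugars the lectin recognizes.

A signal requires that the glycan is present, is reachable, and holds the lectin through washing. Antibody staining establishes only presence. Reach can depend on the conjugate, and retention on temperature, so a blank well has several explanations.

It follows that you must vary both. Test every glycan on polyacrylamide and human serum albumin, at 37°C and 4°C, subtracting each glycan-free carrier. Reproducible, specific binding on either counts. Since both presentations are artificial, also test phenotyped saliva or transfected cells before reporting negatives. How often one carrier hides a ligand is unknown.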